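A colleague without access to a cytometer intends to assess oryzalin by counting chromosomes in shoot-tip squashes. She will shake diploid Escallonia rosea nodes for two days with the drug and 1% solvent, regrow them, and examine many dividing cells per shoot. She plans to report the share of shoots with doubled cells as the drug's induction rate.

Chromosome counts reveal doubling without revealing its cause. This species yields occasional polyploid shoots after the same handling with no oryzalin, so her rate could be inflated however carefully she counts.

She should randomly divide one stock between drug and solvent-only jars, several of each, shaken alike, with spares to leave roughly 60 living controls. She should then score one shoot per survivor, examining equal numbers of cells. For tetraploids and mixoploids separately, she should subtract the control frequency, attach a confidence interval, and claim only a clear surplus for oryzalin.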